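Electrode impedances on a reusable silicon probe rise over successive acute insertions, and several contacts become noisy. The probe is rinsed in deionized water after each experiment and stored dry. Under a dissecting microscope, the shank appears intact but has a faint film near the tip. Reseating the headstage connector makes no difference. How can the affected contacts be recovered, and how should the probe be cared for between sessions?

The film is most likely dried protein and tissue, which water alone does not remove. An enzymatic soak often recovers such contacts.

1. Record baseline impedances at 1 kHz in saline.
2. Soak only the shank in fresh 1% Tergazyme for one to two hours, at room temperature or up to about 40 °C if the manufacturer allows. Keep the connector dry and the tip clear of the beaker.
3. Rinse well in several changes of deionized water, then measure again. Falling impedances confirm fouling.
4. If film remains, soak overnight or try an enzymatic contact lens cleaner. A brief isopropanol rinse helps with greasy residue, provided the probe's materials tolerate it.

Avoid wiping or sonicating the shank, since either can break it.

If clean contacts remain bad, try another headstage. Faults that stay with the probe suggest worn coating or broken traces, the latter usually reading many megohms. Ask the manufacturer about replating worn sites, and otherwise exclude those channels or replace the probe.

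In future, rinse immediately on withdrawal, before anything dries, then soak in Tergazyme for 30 to 60 minutes, rinse thoroughly and store dry in a closed box. Keeping the craniotomy moist and free of blood reduces fouling, and logging impedances after each cleaning shows when the probe is wearing out.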